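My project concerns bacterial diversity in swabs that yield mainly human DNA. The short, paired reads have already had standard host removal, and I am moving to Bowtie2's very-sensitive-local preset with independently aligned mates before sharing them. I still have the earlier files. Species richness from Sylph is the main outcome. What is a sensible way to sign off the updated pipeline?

Most people would first run a synthetic viral mixture through the filter and check that real abundance profiles look similar. Both checks can pass while richness falls by about two-thirds. Viral recovery does not test the detection of scarce bacteria, and those bacteria carry little weight in Bray-Curtis dissimilarity.

Base your sign-off on species counts in real samples. Align the earlier files to T2T-CHM13 under default end-to-end settings and, separately, under your new settings. Keep only pairs with two surviving mates and profile both outputs identically. Work out 1 − (sensitive count / default count) per sample, and inspect Shannon diversity and evenness too. Evenness may rise simply because rare species have gone.

Present richness under both filters and check each conclusion under each. Short local matches may remove bacterial reads, but leftover human reads may create false species, so neither count is established as true. Share the sensitive version and keep the inputs under controlled access. Evidence for the size of the drop is confined to nasal data, so your measured loss should guide you.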